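Tetramer probes are meant to count the T cells that recognise one antigen, by binding their receptors. I read that in tumours, after vaccination against a self antigen, they can detect fewer cells than a cytokine assay. The impaired cells probably lack the receptor density or strength to hold the probe.

My other reading concerned cultured sensory axons, where the actin stabiliser jasplakinolide leaves some stretches bare of spectrin. Nobody knows why. Choosing regions by their spectrin stain skips those stretches and flatters the drug. The mechanisms may be unrelated, but both methods overlook the altered material.

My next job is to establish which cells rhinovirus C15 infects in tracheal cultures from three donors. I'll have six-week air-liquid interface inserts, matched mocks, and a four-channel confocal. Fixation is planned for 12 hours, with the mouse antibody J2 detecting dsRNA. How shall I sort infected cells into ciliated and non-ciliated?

Every cell I want to classify will be one that I've harmed. If its identifying feature depends on its health, I'll miss the worst cases. The obvious choice, an acetylated α-tubulin tuft, would be my tetramer or spectrin, and could lead me to understate the virus's preference for ciliated cells.

Indeed, by 12 hours these cells can lose apical tubulin yet stay FOXJ1-positive. Neither T cell assay gives a trustworthy total, but I'm better placed, because FOXJ1 stays roughly stable at this time.

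I'll assign identity by FOXJ1, using antibody 2A5 at 1:200 with isotype-specific secondaries, since it and J2 both come from mice. Conjugated anti-tubulin goes on last, and cilia get their own column. Published experience is mixed, so I'll calculate each donor's ciliated fraction by FOXJ1 and by tufts alone, and check whether FOXJ1-positive cells lack tufts more often when infected than in the mocks.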